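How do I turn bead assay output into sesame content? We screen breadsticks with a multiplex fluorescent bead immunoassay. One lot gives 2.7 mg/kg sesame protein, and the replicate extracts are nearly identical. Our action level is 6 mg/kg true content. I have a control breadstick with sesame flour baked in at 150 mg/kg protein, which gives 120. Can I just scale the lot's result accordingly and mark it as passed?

Scaling gives 3.4 mg/kg and could pass a failing lot. Beads, like ELISA, detect only extractable, recognisable protein, and recovery after baking can halve at trace levels despite tight replicates. You fail below 45% recovery, so hold the lot. Evidence is sparse for sesame, so check by baking it into breadsticks at 0, 3, 6, 12 and 30 mg/kg finished weight. Extract these alongside the lot and interpolate between the bracketing readings. Pass it only if it reads below an independent 6 mg/kg reference by more than the measurement uncertainty.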